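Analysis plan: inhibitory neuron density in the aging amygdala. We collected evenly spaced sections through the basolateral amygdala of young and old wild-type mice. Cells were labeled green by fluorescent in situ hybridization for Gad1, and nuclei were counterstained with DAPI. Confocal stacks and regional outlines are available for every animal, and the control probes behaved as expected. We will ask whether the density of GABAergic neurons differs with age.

Green cells will be counted as GABAergic. Color would be insufficient if it came from the GAD65-EGFP transgene, which is interneuron-selective in cortex but whose labeled cells in this nucleus appear, on limited evidence, to be about one third principal neurons. That would require excitatory marker validation and individual classification. Our signal reports each cell's own Gad1 transcripts, so no such correction applies. An observer blind to age will count labeled cells with an optical disector and divide by the sampled volume. We will compare ages using one density per mouse.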